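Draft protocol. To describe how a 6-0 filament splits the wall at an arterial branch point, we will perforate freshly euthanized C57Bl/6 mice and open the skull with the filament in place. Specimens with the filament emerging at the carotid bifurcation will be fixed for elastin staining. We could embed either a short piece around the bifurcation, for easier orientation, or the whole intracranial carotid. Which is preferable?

Comments. Trimming to a landmark can discard the injury if a stiff probe has left a curved tube earlier than supposed. In this strain the filament usually seems to pierce the proximal intracranial carotid, probably because of its bend, so an unlocated tear calls for collection from the carotid canal onward.

The loss depends on not knowing the exit, however. Every specimen you embed will have a filament visibly protruding from its bifurcation, so the longer piece adds sectioning without adding tears. Use the short one.

1. Cut the filament before removing the brain.
2. Trim around the bifurcation, leaving intact wall on each side of the exit.
3. Orient the piece, embed it, and section serially through the breach.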